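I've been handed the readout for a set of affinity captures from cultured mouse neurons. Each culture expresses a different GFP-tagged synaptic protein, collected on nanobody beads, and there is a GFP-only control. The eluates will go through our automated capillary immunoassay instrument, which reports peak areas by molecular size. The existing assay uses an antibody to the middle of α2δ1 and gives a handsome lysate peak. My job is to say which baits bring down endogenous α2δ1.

What would a flat trace tell me? Only that this antibody found nothing. Neuronal α2δ1 is heavily glycosylated, and each bait might collect a differently modified pool. Capillaries still depend on epitope recognition, so neither the lysate peak nor a peak with another bait proves that I can see every bound pool. Denaturing the samples doesn't guarantee it either.

I therefore need two more antibodies, against the α2 N terminus and δ1. I'll confirm that they work on the instrument and that my separation ranges cover both chains. Then I'll divide each reduced eluate among three capillaries, running lysate and GFP-only eluate for every probe.

My rule will be that repeatable N-terminal and δ1 peaks above control mean association, whatever the old assay says. I'll write "not detected" only if all three stay at background and the bait was recovered well.

I'll also compare internal-to-N-terminal peak area ratios within the linear range, rerunning discrepancies at matched N-terminal signal. Evidence for unequal recognition is sparse and the sugar explanation is unsettled, so that is my own check.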